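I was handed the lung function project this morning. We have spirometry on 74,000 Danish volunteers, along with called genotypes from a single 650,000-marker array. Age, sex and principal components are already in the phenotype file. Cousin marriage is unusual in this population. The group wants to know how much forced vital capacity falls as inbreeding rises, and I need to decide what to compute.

My reflex is F_UNI, but what must it track? Probably rare recessives, which become homozygous inside long segments inherited twice from one ancestor. Among these volunteers, accidental matches at common SNPs will add considerable noise, leaving me only about var(F_ROH)/var(F_UNI) of the slope.

So I need F_ROH, each volunteer's autosomal kilobases in homozygous runs over 1.5 Mb divided by 3,000,000. I'll regress capacity on that with age, sex and ten components. Since labs disagree here, I'll then add F_UNI and see whether F_ROH keeps the effect.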